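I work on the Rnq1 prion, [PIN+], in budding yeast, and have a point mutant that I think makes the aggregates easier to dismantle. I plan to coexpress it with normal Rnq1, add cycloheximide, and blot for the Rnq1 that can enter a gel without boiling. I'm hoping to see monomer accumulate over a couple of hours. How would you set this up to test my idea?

Your cells will still contain aggregates that can take up monomer after synthesis stops, so the soluble pool may not be level to begin with. For Sup35 in Weak or Sc37 [PSI+], it falls during a chase, probably through continued capture. The G58D mutant at 1:1 removes that fall, an effect you can miss by waiting for accumulation. Whether your Rnq1 strain behaves similarly is something to check first.

1. Validate the readout. For Sup35, soluble protein is measured by gel entry after 2% SDS at 53°C, and total after 100°C. Confirm that your lower temperature leaves Rnq1 aggregates intact.
2. Chase cells expressing only wild-type Rnq1, trying 1.7 hours initially. Measure soluble and total protein at both ends. If soluble falls while total holds, a flat signal is the wrong baseline. If both fall, investigate degradation or sample loss.
3. Chase the wild-type and mutant strains together, making sure that they carry the same [PIN+] variant. Calculate R = soluble after / soluble before for each.
4. Judge the mutant's R against the wild type's. This is the essential comparison, because an R near 1 is a real difference when the control declines. If the control stays level, this amounts to much the same thing as looking for a rise.
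5. Include a parallel chase with cycloheximide and guanidine hydrochloride to inhibit Hsp104. Start at 3 mM, the dose used in other assays, and require the mutant's R to drop below its value with cycloheximide alone.

A clear gain in truly soluble Rnq1 would indicate release. Its absence would not exclude disassembly, since freed protein can be recaptured. If the mutant's R is higher than wild type and guanidine lowers it, take that as indirect evidence of enhanced disassembly and pursue the mutant.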